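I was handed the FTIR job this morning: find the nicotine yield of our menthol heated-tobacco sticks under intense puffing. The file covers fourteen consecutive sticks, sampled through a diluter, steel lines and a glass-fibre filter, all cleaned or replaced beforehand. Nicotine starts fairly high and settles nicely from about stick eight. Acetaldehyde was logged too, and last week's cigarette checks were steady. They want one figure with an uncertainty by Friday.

My instinct is to average eight through fourteen, but what would make the start wrong? That was when the path was cleanest. Each stick since may have added condensate that soaks up nicotine and lets it out gradually, leaving a level but low reading. The cigarette checks don't reassure me, because smoke can read steadily where this aerosol drifts.

Timing should help me decide. I'll take nicotine's peak time minus acetaldehyde's for every stick. If they coincide initially and then separate as nicotine shrinks, I should believe the opening sticks. I'll keep only those preceding any extra delay or loss. That may be three or four, though the number is poorly established and my plots must settle it.

Each yield will be total diluted flow times the background-corrected area under the mass concentration curve, tail included, with both on one temperature and pressure basis.

For Friday's uncertainty, I need several brief runs, cleaning and changing the filter between them, and the spread of their means. Those will also show whether cleaning brings the signal back. I'll add air puffs for carryover and request a pad comparison.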